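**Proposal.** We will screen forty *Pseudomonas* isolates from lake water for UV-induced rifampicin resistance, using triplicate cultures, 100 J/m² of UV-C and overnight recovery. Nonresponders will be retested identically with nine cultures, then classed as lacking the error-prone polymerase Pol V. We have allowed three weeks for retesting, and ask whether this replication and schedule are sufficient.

**Review.** Both rounds rely on the same severe setting, with nothing milder for comparison. Wherever yield rises to a maximum and then declines, a setting on the far slope gives reproducibly poor results. Spectroscopists meet this when they add enough berberine to saturate silver particles, and get a weaker Raman signal than a smaller amount gives, possibly because the particles cluster less effectively.

Your equivalent of saturation is the UV exposure, which in sensitive isolates probably kills too many prospective mutants. Nine cultures will share the bias of the first three. The retest would then lend confidence to an inflated list of strains without Pol V.

Isolates showing little or nothing at 100 J/m² can show roughly five- to sixtyfold induction at 5 J/m², and several Pol V operons are no guarantee of UV tolerance. Please spend the three weeks on a series of 0, 2, 5, 10, 20 and 100 J/m², with survival measured directly after exposure. Leave time for lower doses, since no optimum is established. Clear first-round positives can stand, but mark the negatives inconclusive, and draw no inference about polymerases from them.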